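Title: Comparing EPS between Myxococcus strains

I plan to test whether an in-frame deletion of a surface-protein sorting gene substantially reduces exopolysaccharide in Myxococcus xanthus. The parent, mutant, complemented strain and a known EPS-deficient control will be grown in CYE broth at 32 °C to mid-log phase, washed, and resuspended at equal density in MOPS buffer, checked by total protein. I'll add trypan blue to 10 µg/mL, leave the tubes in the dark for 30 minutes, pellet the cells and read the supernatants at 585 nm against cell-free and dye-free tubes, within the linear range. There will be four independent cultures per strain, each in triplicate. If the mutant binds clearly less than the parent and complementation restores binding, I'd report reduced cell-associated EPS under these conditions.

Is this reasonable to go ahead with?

What we measure here is dye disappearing from solution, so we need the polysaccharide to bind trypan blue and travel into the pellet with the cells. Vegetative Myxococcus xanthus suits that requirement. Its EPS forms a cell-associated matrix, and this assay is routinely used on broth-grown cells of this species. The question is whether this particular deletion changes anything else the measurement depends on.

Clumping is the first candidate. EPS-rich cells aggregate while deficient cells disperse, so equal turbidity might conceal unequal biomass. The total protein check covers that, and losing some surface proteins should barely shift the total. Dispersed cells might also pellet less cleanly and add apparent absorbance at 585 nm, which would mimic reduced binding. The dye-free tubes would reveal that background, while the cell-free tubes account for dye lost to the plastic.

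Next, a sorting defect could alter the envelope. Trypan blue enters damaged cells and can bind protein, but leakiness would increase uptake, tending to hide a reduction rather than create one. Mid-log cultures and a short incubation limit that concern. Could missing surface proteins lower binding directly? Possibly a little, but the EPS-deficient control shows roughly how much binding occurs without the matrix, and a small background could not explain a large drop.

The mutant might also make EPS normally and shed it into the broth or washes. That would undermine a claim about synthesis, but the proposed claim concerns cell-associated EPS, which would still be reduced. Similarly, an indirect effect through pili or signalling would change the explanation without changing the observation. The in-frame deletion and complementation address effects on neighbouring genes and unrelated mutations.

I would go ahead as planned. I am fairly confident that the remaining risk of a misleading result is low for the substantial difference being sought. If the mutant binds clearly less dye and complementation restores binding, we can reasonably report reduced cell-associated EPS under these conditions.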